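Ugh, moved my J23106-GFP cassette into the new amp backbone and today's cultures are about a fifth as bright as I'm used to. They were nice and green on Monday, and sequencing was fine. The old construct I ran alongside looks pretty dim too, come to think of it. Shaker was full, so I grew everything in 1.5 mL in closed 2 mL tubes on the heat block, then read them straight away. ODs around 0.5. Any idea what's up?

Your cultures most likely ran short of oxygen. GFP needs it to form its chromophore, and 1.5 mL in a closed 2 mL tube leaves very little air, so the cells can grow while making protein that stays dark. The old construct being dim too points to the growth conditions, and Monday's result suggests your new plasmid is fine.

If you still have the cultures, move a few hundred microlitres of each into a loosely capped culture tube and shake for one to two hours at 37°C, or leave a thin layer in a plate and mix it occasionally. Read fluorescence and OD before and after. Adding chloramphenicol at about 100 µg/mL stops new translation (provided neither plasmid carries resistance), so any rise is existing GFP maturing. A clear increase confirms the cause, though recovery may be incomplete, so don't use those numbers to compare backbones.

If they stay dim, check these next:

- The reader settings may have changed. Compare gain, wavelengths and sample volume with your last good run, and look at the pellets under blue light. If they are as green as usual, restore the old settings.
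- Monday's cultures may have been older. Overnights usually look much brighter than cells at OD 0.5, so compare blank-subtracted fluorescence per OD at the same growth stage.
- The block may run hot, which impairs folding of some GFP variants. Check it with a thermometer in a tube of water.

For the repeat, grow both constructs from fresh colonies in 2 to 3 mL in 14 mL tubes with loose caps, at 37°C and about 220 rpm, with fresh antibiotic and a nonfluorescent control. If the shaker is full again, 200 to 300 µL in 2 mL tubes with pierced lids on a thermomixer is a workable substitute. Only if the new construct alone stays dim would I look into the backbone's copy number.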